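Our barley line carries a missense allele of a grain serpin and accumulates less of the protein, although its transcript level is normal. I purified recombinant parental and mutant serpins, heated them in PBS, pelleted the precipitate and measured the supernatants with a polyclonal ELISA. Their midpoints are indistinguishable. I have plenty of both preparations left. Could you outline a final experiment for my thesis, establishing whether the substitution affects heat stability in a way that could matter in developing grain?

Writing "stability is unchanged" now could dismiss a real defect. Grain cells are crowded with macromolecules, which favours self-association and alters folding pathways. Serpins readily aggregate, and a mutant can track its parent in PBS yet fall behind when crowded. The essential addition is to heat both proteins with and without a crowder.

1. Adjust each serpin to 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol. That trace of polymer does not crowd.
2. Make 40% (w/v) Ficoll 70 in the same buffer.
3. Using a positive-displacement pipette, combine one part protein with three parts Ficoll stock or buffer. You now have four mixtures at 250 μg/ml, two containing 30% Ficoll.
4. Reserve some of each at 4°C. Heat the others together for two hours, at least in triplicate. Survey 37–70°C, extending the range if necessary, then bracket each transition at 2°C intervals.
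5. Chill the tubes. Because Ficoll slows pelleting and may disturb the ELISA, bring all samples and standards to the same low Ficoll concentration.
6. Centrifuge the samples for 20 minutes at 10,000 × g and measure supernatant antigen.
7. Convert readings to percentages of the corresponding cold mixture and fit each midpoint, T50.
8. For each medium, find ΔT50 = T50(mutant) − T50(parent). Give both values and ΔT50(Ficoll) − ΔT50(buffer) with confidence intervals. If that last interval lies below zero, Ficoll penalizes the mutant more than the parent.

Use native PAGE to look for soluble oligomers, which can mask epitopes. If the mutation introduces cysteine, compare reducing and non-reducing gels. Also measure inhibitory activity at the plant's growing temperature.

Evidence for such hidden defects is sparse, so your proteins may still match. If they separate, vary the Ficoll concentration and try dextran and sucrose before naming crowding as the cause. In either case, you will have measured irreversible loss of already folded serpin, which leaves folding inside the grain untested.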